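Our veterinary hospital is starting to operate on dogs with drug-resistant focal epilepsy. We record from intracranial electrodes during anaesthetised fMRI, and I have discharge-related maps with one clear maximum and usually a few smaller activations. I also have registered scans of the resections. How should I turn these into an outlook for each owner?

Reserve a poor outlook for dogs whose resection missed every significant cluster. Where surgery spared the maximum but took a smaller activation or the edge of the main one, tell owners the map gives no prediction. Electrodes dampen nearby signal, so the true focus may appear as a minor cluster, and judging by the maximum alone could write off dogs that will recover.

This advice comes from limited human evidence that differs among labs. Treat it as provisional, and follow each group separately for at least a year to see whether it holds.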